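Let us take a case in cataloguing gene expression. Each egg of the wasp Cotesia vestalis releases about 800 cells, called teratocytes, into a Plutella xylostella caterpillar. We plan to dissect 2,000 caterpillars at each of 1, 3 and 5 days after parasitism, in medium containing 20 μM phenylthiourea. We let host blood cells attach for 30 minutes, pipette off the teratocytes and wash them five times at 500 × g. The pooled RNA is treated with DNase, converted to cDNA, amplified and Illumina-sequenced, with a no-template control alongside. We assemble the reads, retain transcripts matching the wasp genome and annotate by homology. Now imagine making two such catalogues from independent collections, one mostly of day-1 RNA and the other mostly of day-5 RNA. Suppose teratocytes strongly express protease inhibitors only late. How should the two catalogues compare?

Because we collect teratocytes from inside caterpillars, some host material will probably survive the attachment step and washes, and host blood cells make protease inhibitors of their own. To enter our catalogues, however, those transcripts would have to match the wasp genome. Moths and wasps diverged roughly 300 million years ago, and their inhibitor genes differ far too much in nucleotide sequence to be confused. We therefore expect the mostly day-5 catalogue to be clearly richer in wasp protease inhibitor transcripts, with more reads and more complete assemblies. In the mostly day-1 catalogue, they should be scarce, fragmentary or missing, though its small share of late RNA may still put some on the list.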